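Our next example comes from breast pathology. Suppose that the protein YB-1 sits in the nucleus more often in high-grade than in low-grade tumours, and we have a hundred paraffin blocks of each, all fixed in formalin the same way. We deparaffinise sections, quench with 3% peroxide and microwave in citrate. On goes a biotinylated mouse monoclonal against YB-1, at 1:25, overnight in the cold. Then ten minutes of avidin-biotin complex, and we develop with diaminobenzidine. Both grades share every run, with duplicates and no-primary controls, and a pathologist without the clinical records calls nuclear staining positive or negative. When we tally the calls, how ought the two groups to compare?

We should expect more positive calls among the high-grade tumours. Wherever the antibody finds nuclear YB-1, its biotin captures the avidin-peroxidase complex and leaves a brown deposit, so a real difference in location should become a difference in our tally.

We might wonder whether attaching biotin has spoiled the antibody. Biotin is usually coupled to lysines, and one in the binding site could be modified. To erase our result, however, labelling would have to disable most of the antibody molecules. Ordinary labelling places a few biotins among many dozens of lysines, mostly far from the binding sites, and usually preserves activity. A 1:25 dilution applied overnight also gives ample opportunity for binding. Any modest loss would affect both grades, because they receive the same reagent in the same runs. It might push faint nuclei below the threshold, but it would not reverse the order. Nor would complete failure pass unnoticed, since YB-1 is abundant in the cytoplasm and we would be looking at blank slides throughout.

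The comparison is otherwise well matched. Fixation and retrieval are shared, the no-primary sections reveal background from the detection reagents, and the calls are made without clinical records. The exact counts will depend on the size of the true difference, with some sampling scatter among a hundred cases per group, but our first expectation holds: the high-grade group should have the larger proportion of tumours positive for nuclear YB-1.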